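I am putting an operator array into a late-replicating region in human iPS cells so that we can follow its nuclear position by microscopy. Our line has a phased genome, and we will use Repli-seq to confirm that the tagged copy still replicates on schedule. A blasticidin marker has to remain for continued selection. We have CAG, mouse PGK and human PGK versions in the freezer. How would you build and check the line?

I would take the human PGK version, sequence it to confirm its identity, and keep its transcript short with a polyA signal directly after the resistance gene. Orient it away from any long gene, because long transcripts can advance timing even from this promoter.

CAG is attractive for reliable expression, and mouse PGK has a reputation for being mild. Yet either can pull a late region earlier in mouse ES cells, probably through transcriptional elongation. You would then be imaging a locus whose behavior you had changed. Human PGK rarely has this effect in those cells.

That ranking is not established for human iPS cells, so make a marker-only line alongside the tagged one. For each, compute log2(early/late) by haplotype in 50-kb windows, subtract the untagged homolog, and then subtract the parental haplotype difference. Compare the windows and the domain mean with variation among biological replicates.

Since you hope to show no change, use multi-fraction Repli-seq, as two fractions can hide small shifts in very late DNA. Look for readthrough in haplotype-resolved nascent RNA, and redesign the marker if its control moves.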